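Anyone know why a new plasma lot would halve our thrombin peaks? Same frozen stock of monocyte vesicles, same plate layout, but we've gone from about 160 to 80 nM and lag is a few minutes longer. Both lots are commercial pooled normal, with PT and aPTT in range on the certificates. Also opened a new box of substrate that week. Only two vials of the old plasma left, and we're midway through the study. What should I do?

The plasma is the likeliest cause. Lots differ in tissue factor pathway inhibitor and residual phospholipid, which strongly affect weakly triggered reactions but barely show in PT or aPTT. Substrate is less likely, as calibration corrects most differences, though a calcium error in the new mix is possible.

Thaw one old vial and test both plasmas with both substrates (if any old remains), using one vesicle aliquot and calibrators for each combination. If the drop follows the plasma or substrate, you have your answer. If everything is low, suspect the vesicle stock or calibrator.

If it's the plasma, ask the supplier for more of the old lot. Otherwise, reserve enough of one lot to finish, and rerun earlier samples or bridge with low, medium and high samples using your last vial. Don't simply double the new values, because the shift may vary with activity.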